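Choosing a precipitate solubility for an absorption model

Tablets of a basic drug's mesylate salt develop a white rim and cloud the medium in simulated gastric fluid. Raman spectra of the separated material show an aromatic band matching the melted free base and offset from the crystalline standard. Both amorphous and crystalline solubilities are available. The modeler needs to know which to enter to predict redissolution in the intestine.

A Raman band can occupy the same position in amorphous drug and in an unreferenced polymorph. The offset therefore argues only against your standard's form. If other crystals are present, entering the amorphous solubility may overpredict absorption.

Establish the form before choosing:

1. Sample the tablet surface, rim and cloudy medium separately, from first clouding through the modeled gastric residence time. Record pH and measure immediately while wet.
2. Compare full spectra, including 2850–3100 cm⁻¹, with salt, crystal and melt references. Look for shifts and shoulders.
3. Most importantly, test every sample for order by polarized microscopy or diffraction, however round its particles. For noncentrosymmetric crystals, second harmonic imaging with rotated polarization also works. Use Raman to distinguish leftover salt.
4. Confirm suspected new forms by powder X-ray diffraction in repeat runs, remembering that drying can alter them.

Use the amorphous value only where and while the whole spectrum matches the melt and no order is detected. A new polymorph needs its own solubility measurement, since neither existing value describes it.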